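Evidence that something is in place will overstate how well it works if working makes further demands. Algae kept in the dark are a good example. Their fluorescence ratio can look healthy when photosynthetic electron transport is undetectable, because the reading reflects only the potential of the machinery that still fluoresces. To learn whether they work, you must test them under light.

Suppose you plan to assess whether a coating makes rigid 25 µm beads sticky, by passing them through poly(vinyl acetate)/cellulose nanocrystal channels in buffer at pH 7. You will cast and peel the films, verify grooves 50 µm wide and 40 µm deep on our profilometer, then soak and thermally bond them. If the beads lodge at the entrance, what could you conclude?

You could conclude nothing yet about the coating. Our trace is the equivalent of the reading in the dark: it is accurate, but taken before the structure has had to withstand anything. Cast films reproduce the mold well and then lose much of that relief in soaking and bonding. Your channel will be around 10–20 µm deep, so perfectly nonsticky beads would lodge too, and you would mistake sieving for adhesion.

Unlike the algae, these films need different preparation as well as a later measurement. Before demolding, heat-press the dry film and mold between PTFE sheets at 90 °C for one hour, using the lowest pressure that lets test pieces survive bonding. Press the cover as well. Expect slightly shallower grooves that keep their shape. Then bring us cross-sections of bonded devices, and interpret lodged beads only once the height comfortably exceeds 25 µm and uncoated beads pass.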